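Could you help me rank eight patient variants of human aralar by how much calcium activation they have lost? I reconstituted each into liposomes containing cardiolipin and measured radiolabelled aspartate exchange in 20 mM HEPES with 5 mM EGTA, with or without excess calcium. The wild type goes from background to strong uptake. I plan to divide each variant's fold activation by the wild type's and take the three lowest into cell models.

Establish that the activation is real before ranking anything. In low-salt buffer, EGTA removes the calcium that provides counter-charges for anionic lipids, apparently destabilising the vesicles. Adding calcium restores uptake even without regulation, so your ratios could be dividing by noise.

Reconstitute with magnesium present, then keep about 1.5 mM free Mg²⁺ in both conditions and the washes, allowing for binding to EGTA. Test aralar's transport domain alone alongside. Rank activation only if the wild type still responds and this sensor-free construct does not. Otherwise, compare rates per mole of incorporated protein.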